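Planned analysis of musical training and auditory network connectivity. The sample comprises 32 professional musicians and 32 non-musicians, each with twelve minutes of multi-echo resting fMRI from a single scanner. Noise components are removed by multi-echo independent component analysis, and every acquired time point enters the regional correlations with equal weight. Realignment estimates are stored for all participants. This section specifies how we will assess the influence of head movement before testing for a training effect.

Connectivity estimates come from correlating regional signals over time, so head movements that disturb several regions together can alter them. Where affected frames are deleted, participants end up with unequal amounts of data, and a check against mean displacement can pass while connectivity still tracks that loss. The number deleted and proportion kept must then be examined as well. Our denoising preserves every time point, so those additional tests do not apply.

We will therefore use whole-scan mean framewise displacement. It will be correlated with each connection across the 64 participants, and repeated permutation of the displacement values will supply a null distribution. Our target is an overlap above 95% between the observed and null densities.

A lower value will lead us to reassess denoising, inspect scans, exclude unusable images or motion exceeding Q3 + 3 × IQR (the upper quartile plus three interquartile ranges), and test again. We will report initial and final overlaps and fix the sample before comparing groups. Meeting this customary target will not rule out movement effects on particular connections.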